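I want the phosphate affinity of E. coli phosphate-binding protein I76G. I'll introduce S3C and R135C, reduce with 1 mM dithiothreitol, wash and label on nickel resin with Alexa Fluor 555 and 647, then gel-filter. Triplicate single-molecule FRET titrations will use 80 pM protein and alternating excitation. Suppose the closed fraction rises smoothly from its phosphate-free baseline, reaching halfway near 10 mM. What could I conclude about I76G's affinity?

At 80 pM protein, ligand depletion is negligible, so the midpoint of a saturating titration would give an apparent dissociation constant of about 10 mM for the molecules being observed. Those molecules carry three substitutions and two dyes, however. To assign that value to I76G, I need the labelling to leave binding and closure essentially unchanged.

That is often reasonable for surface positions away from the cleft, and S3C, near the N-terminus, is a plausible choice. R135 is different. In the usual mature-protein numbering, Arg135 is one of the residues that directly binds phosphate: its guanidinium group forms a salt bridge and hydrogen bonds with the buried anion. Replacing it with cysteine removes those contacts and the positive charge. Labelling then attaches a bulky, negatively charged dye at the binding site, where it could also obstruct closure. I would expect these changes to weaken binding substantially, quite possibly by orders of magnitude.

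Wild-type protein binds phosphate at roughly micromolar concentrations or below, so a 10 mM midpoint represents a loss of around ten thousandfold or more. I76G may account for some of that, but this titration cannot separate its contribution from the damage at position 135. A smooth curve and agreeing triplicates would not help, because every measurement uses the same altered site. Alternating excitation selects molecules with both dyes, all of which are labelled at 135.

I should keep Arg135 and use the structure to choose an exposed position on that lobe, well away from the cleft and hinge. I would then check that the new labelling pair gives near-normal affinity without I76G, and compare the labelled mutant with unlabelled I76G by isothermal titration calorimetry.

From the present design, I could conclude only that labelled S3C/I76G/R135C half-closes near 10 mM phosphate. The affinity of I76G itself would remain unmeasured, and is probably much tighter.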